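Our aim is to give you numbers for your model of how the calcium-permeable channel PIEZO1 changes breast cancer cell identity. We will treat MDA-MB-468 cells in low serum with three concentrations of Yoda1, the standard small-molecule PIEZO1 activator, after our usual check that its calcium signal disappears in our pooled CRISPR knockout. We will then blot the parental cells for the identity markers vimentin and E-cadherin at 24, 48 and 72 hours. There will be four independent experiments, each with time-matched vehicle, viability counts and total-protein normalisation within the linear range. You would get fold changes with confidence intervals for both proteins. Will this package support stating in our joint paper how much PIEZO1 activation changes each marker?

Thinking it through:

Low serum and three days of changing cell density can both shift vimentin and E-cadherin, but your time-matched vehicle shares the medium, solvent and culture time. Toxicity could remove cells and leave an unrepresentative population to be lysed, which your viability counts should reveal. At the blot, total-protein normalisation in the linear range and four independent experiments should give sound fold changes. None of that worries me.

What remains is where Yoda1 goes besides the channel. It is a hydrophobic compound, generally used at micromolar concentrations, that partitions into membranes and can reach other targets, and low serum leaves more of it unbound. Losing the calcium signal in your knockout shows that this particular response needs PIEZO1. However, calcium is read over minutes, whereas your markers reflect days of transcription and protein turnover. An effect on a kinase, metabolism or cell stress could be invisible in the calcium assay and still change either protein without killing the cells. Findings on this are mixed across labs, and Yoda1's slow effects often do vanish without the channel.

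Since only parental cells are blotted, any such effect is folded into the number you give me. Three concentrations would not separate it, because off-target effects also grow with dose. If vimentin doubled in parental cells but also rose 1.6-fold without the channel, the PIEZO1-dependent part would be only about 1.25-fold. The model would then overstate the channel's contribution, however tight the confidence intervals were.

As it stands, the package supports saying how much Yoda1 changes each marker. I cannot tell whether the off-target share will be large, but it is plausible enough that I would not attribute the whole change to PIEZO1. Please run your existing knockout pool alongside the parental cells through the same doses, times and blots, with its own vehicle controls, and send me the ratio of the two fold changes with its interval. Any unedited cells in the pool will tend to make that estimate conservative, and it is the number we could defend in the paper.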